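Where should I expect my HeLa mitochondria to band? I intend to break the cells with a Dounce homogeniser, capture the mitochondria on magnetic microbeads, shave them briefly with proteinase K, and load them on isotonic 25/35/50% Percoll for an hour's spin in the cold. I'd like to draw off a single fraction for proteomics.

**Best answer:** The shaving step can change what travels with each organelle. Buoyant density is an average over everything stuck together, so cutting links may raise or lower it, depending on what leaves. You might picture beads falling off and the band rising. But mitochondria also carry light scraps of other organelles, and shedding those would send them down, below the fraction you had chosen.

That is probably why intact Acanthamoeba mitochondria drop from 25%/35% to 35%/50% after proteinase K. Untreated ones reach the same interface with or without microbeads.

For HeLa, a denser band is only a suspicion. Reserve an undigested portion for a second gradient, and take about 2 mL from each interface of both tubes through the wall with a needle. Compare mitochondrial and contaminant markers, and check that an intermembrane-space protein stays protected, before committing a fraction to proteomics.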